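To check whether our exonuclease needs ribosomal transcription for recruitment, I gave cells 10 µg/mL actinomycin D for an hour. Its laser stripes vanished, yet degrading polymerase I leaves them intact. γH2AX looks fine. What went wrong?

Your actinomycin dose was about 200 times too high to be selective for polymerase I. At 10 µg/mL it also blocks polymerase II, so recruitment most likely needs Pol II transcription. Heavy DNA intercalation or nucleolar disruption could also displace the enzyme, and normal γH2AX excludes neither.

Repeat with 50 ng/mL actinomycin for an hour, alongside separate one hour treatments with 100 µM DRB and 1 µM triptolide. Use EU labelling to confirm inhibition, including loss of nucleolar synthesis after Pol I degradation.

If stripes survive low-dose actinomycin but vanish with the Pol II inhibitors, that supports Pol II dependence. If only high-dose actinomycin removes them, suspect intercalation. Provided degradation silenced the nucleoli, you already have good evidence that ongoing ribosomal transcription is dispensable.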